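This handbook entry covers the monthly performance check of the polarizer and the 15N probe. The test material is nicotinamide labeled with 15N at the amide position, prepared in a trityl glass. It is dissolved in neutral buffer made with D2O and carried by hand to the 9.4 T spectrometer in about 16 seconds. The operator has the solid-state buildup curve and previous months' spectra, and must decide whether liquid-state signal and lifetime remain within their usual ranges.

1. Read the label position on the vial, because it determines the solvent. Ring-labeled nicotinamide relaxes rapidly at low field when neutral and requires ordinary water at pH 12–13. Its lifetime improves far beyond its pKa, and base preserves it without a protective agent or transport magnet. For that label, D2O is ineffective at neutrality and detrimental in base.

2. Use the normal neutral D2O buffer for this check. The label here is on the amide, which survives that transfer, and deuteration helps this nitrogen.

3. Carry the sample promptly and log the elapsed time, since a slower walk reduces the signal.

4. Acquire with a small, fixed flip angle α and spacing TR. Apply 1/T1 = 1/T1obs + ln(cos α)/TR, because the pulses themselves consume magnetization.

5. Compare T1 and the first integral, adjusted for concentration, with earlier entries. These solvent recommendations rest on few measurements and may not suit every laboratory, so confirm them against the local record and repeat any outlying run before requesting service.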